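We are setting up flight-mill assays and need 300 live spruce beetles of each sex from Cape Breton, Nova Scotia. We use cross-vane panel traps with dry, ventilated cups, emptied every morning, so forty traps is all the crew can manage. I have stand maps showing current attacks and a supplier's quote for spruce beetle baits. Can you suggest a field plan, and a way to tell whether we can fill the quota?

Most people would put the Atlantic lure on every panel and then adjust trap placement. But a panel trap depends on its odour just as a funnel does, and a regional product can differ from the signal local beetles make. In neighbouring New Brunswick, the better match is MCOL, seudenol and spruce terpenes without frontalin, which can yield several times more beetles. Evidence is limited, so confirm it for your population and hardware.

1. Obtain a Cape Breton pheromone profile, or collect volatiles from local beetles boring in spruce and analyze them by GC-MS. Build your candidate from what they emit, even if frontalin drops out. This choice is likely to matter most.
2. If the profile is the eastern one, use four treatments: the frontalin-free blend, the same blend with frontalin, the Atlantic lure and the Rocky Mountain lure. The first two isolate frontalin's effect, which remains unsettled. Keep host terpenes constant and record release rates, since the best rates are unknown.
3. Randomize the treatments within ten complete blocks in visibly infested mature spruce, leaving at least 15 m between panels.
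4. Identify and sex the catch, separating out eastern larch beetle before any assay. Tally predators such as Thanasimus dubius, which can eat beetles in dry cups.
5. Sum each trap's counts by species and sex. When a morning's sample is lost, discard that date's counts across the block so that no bait is penalized.
6. Fit count ~ lure + (1 | block) with Poisson errors. Check overdispersion, moving to a negative binomial model if needed. Test lure by likelihood ratio, then make Tukey-adjusted contrasts.
7. Calculate traps needed as 300 divided by the per-trap catch of usable beetles of the scarcer sex, probably females. If the answer exceeds forty with the best bait, plan another season.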